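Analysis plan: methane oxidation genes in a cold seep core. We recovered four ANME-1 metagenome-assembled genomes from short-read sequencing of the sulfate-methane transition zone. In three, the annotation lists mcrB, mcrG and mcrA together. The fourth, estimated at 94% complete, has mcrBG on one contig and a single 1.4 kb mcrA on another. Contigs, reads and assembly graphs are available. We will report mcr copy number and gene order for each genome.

The fourth genome will not be scored from its annotation. Some ANME-1 carry a second, truncated mcrA, and the 1.7 kb operon copy can go uncalled when a contig ends inside it.

1. We will extract the raw DNA between mcrG and the contig end and search all six frames against full-length ANME-1 McrA, using nucleotide alignment for tiny remnants.
2. We will check that the short gene has sequence on both sides and look for flanking XerC/XerD-type integrases.
3. We will align both sequences to a full-length reference. Shared positions beyond assembler overlap, with different neighbors, indicate two loci.
4. We will examine junction-spanning reads, the graph, and both contigs' coverage and taxonomy.

A fragment plus an integrase-flanked copy will be reported as a probable mcrBGA operon interrupted by assembly, with a separate truncated mcrA. Complementary pieces at contig ends will be scored as possibly one gene. Too little searchable sequence will mean unresolved copy number. Because the two-copy arrangement is known only from a few metagenomic genomes, confirmation will require PCR or long reads.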